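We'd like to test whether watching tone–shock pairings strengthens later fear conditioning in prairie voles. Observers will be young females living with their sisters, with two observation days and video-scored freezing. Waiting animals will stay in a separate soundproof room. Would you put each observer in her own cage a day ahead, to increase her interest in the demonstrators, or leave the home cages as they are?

The usual concern is that waiting animals will overhear distress calls, but your soundproof room covers that. What catches my eye is a preparatory period whose effects could run on into the test. Yeast held longer in slow continuous culture can later need more sugar just to maintain itself, for unknown reasons, so even uneventful waiting can matter.

Your equivalent is the time away from sisters. If it dampens learning, you could underestimate what voles gain from watching.

I'd leave the cages alone. Limited evidence shows that C57BL/6J mice isolated from 24 hours before observation acquire fear more weakly, although why is unknown. In voles that's only a suspicion, which you could settle by crossing housing with observation and testing the interaction. Until then, keep sisters together before and between sessions, separating them just for procedures and about 15 minutes before conditioning.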